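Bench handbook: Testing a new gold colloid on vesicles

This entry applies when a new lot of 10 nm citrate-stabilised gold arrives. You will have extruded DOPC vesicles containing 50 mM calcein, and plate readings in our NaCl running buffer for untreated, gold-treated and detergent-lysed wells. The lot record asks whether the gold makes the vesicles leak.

1. Repeat with sucrose replacing NaCl, because gold can cause leakage in saline yet bind without leakage in low salt.
2. Match both media to the vesicles' internal osmolarity, keeping buffer, pH, vesicle batch and dose identical, so that only the osmolyte differs.
3. Run each medium with and without gold, because a flat salt-only well cannot expose an effect that needs both.
4. Record release confined to NaCl as "salt-dependent", so nobody blames gold alone. If gold releases dye in both media, record that added salt is not required.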